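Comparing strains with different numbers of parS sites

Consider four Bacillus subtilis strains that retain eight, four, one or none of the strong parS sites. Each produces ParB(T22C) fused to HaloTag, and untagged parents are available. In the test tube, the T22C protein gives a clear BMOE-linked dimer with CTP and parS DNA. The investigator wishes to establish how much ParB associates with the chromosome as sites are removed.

Association must be measured directly. One might expect the cellular dimer fraction to climb with site number, but it is barely detectable even with all sites present. Cross-linking reports present conformation, and much of the ParB in partition complexes apparently has an open N-terminal gate, presumably because hydrolysis outpaces closure. All four strains should therefore lie near background.

The hydrolysis mutations E78Q and E111Q produce a strong band, but removing the strong sites weakens it only mildly, since closed clamps also accumulate off DNA. These mutations also lower occupancy at parS and broaden the enriched region. Thus the normal protein understates association, and the mutants overstate it.

The appropriate procedure has four steps.

1. Perform ChIP-qPCR on the untagged, hydrolysis-proficient parents with anti-ParB serum, since tags can reduce enrichment.
2. Determine immunoprecipitated DNA as a proportion of input at every parS position, its flanks and a distant locus. The strain lacking the sites provides the baseline.
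3. To compare totals, obtain ChIP-seq profiles, preferably with a spike-in. Draw windows around the full observed enriched regions, subtract background and add up the signal. This yields relative occupancy, whereas peak height confounds amount with spreading.
4. Confirm the ranking by imaging fluorescent ParB and dividing the signal in foci by the whole-cell signal.

No calibration exists for intermediate site numbers, so each strain must be measured.

Cross-linking remains suitable for questions of conformation. Begin with the eight-site and zero-site strains, adding the others only if these separate. Treat chilled cells with 0.5 mM BMOE for 15 minutes on ice, quench, label the HaloTag and run SDS-PAGE. Divide all dimer bands by total ParB, counting internally cross-linked protein as monomer. The C-terminal reporter E279C distinguishes an open gate from failed chemistry, while R105C/H133C displays open ParB as a faster band and closed ParB as slower dimers.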